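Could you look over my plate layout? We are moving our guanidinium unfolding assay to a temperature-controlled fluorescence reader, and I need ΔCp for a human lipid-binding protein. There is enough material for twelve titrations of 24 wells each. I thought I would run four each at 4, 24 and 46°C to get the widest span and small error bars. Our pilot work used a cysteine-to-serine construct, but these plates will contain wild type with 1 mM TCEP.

Spend your twelve titrations on duplicates at 4, 15, 24, 32, 39 and 46°C. Whatever the detector, two-state ΔG estimates can stop declining on cooling, which drags ΔCp down. Your three-temperature layout would absorb that error and still fit exactly.

Give cold plates at least a night to equilibrate. Then fit the five warmer temperatures, in kelvin, to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where ΔHs is the enthalpy at the stability maximum, Ts.

Now predict 4°C. If both duplicates miss in the same direction by more than measurement and prediction error allow, report them but leave them out. Refit without 15°C too, to see whether ΔCp has steadied. If the cold wells agree, keep them. Resample within temperatures for error bars, inspect residuals, and state how the cutoff affects the answer.

The evidence comes from one protein, E. coli RNase H, so yours may be fine. However, its plateau below 15°C requires a single cysteine and persists in TCEP, so neither your pilot construct nor your reductant replaces this check.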